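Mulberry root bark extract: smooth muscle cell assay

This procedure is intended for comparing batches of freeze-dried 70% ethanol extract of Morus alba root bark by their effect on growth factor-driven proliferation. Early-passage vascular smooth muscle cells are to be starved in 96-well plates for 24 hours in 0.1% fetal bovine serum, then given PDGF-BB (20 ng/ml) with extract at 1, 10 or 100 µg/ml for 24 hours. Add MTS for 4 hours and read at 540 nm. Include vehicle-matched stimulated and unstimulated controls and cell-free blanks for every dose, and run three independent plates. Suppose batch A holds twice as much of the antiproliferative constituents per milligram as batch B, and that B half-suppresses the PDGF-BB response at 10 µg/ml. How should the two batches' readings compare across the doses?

Subtract each dose's blank and express suppression relative to the gap between stimulated and unstimulated controls. Batch A at any dose should behave like B at twice that dose.

MTS also falls when cells die, so poisoning could resemble growth inhibition. That is most plausible at 100 µg/ml, where readings below the unstimulated control would suggest it. However, both batches should already be near full suppression there, so that dose contributes little to the comparison. The ranking rests on 10 µg/ml, a tenfold lower exposure, where B's effect is taken to be antiproliferative and A supplies only twice as much active material.

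Assuming a simple saturating curve with a slope of one, rough suppression values for A and B are 17% and 9% at 1 µg/ml, 67% and 50% at 10 µg/ml, and 95% and 91% at 100 µg/ml. The outer pairs may be indistinguishable within plate scatter. Batch A should give the lower absorbance, most clearly at 10 µg/ml, and reach half-suppression at about 5 µg/ml.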